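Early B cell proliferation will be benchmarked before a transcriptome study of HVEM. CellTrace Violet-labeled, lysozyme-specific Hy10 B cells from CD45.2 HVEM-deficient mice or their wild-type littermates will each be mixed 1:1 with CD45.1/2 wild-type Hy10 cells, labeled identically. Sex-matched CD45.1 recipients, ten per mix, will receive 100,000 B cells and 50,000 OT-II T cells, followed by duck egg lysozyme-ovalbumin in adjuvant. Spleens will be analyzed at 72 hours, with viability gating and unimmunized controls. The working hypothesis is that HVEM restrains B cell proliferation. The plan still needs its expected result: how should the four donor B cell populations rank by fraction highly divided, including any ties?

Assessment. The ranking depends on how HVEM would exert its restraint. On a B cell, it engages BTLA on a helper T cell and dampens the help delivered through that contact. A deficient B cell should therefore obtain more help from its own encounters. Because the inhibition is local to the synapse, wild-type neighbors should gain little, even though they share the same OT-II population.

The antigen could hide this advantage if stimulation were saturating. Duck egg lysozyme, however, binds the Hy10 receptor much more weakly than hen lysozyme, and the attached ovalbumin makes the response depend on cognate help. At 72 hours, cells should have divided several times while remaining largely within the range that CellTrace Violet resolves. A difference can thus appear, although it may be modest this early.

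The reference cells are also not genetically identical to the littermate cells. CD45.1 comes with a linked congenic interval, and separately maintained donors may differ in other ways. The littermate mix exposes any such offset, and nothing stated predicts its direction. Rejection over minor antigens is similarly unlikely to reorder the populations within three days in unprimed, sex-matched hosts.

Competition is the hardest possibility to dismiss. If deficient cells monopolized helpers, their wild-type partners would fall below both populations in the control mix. Nothing in the design prevents this, since B cells start out twice as numerous as helpers and half of them would hold the advantage. The reference cells may thus behave differently in the two mixes. How much they shift this early is something only experiment has shown, and the evidence is narrow: wild-type partners tend to divide less, and their loss can exceed the deficient cells' gain.

The expected order is deficient cells at or somewhat above the control level, littermate cells and their partners tied, and the partners of deficient cells lowest. Because the within-mouse gap risks overstating the knockout's own change, each population's highly divided fraction should be compared with its counterpart in the littermate mix.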